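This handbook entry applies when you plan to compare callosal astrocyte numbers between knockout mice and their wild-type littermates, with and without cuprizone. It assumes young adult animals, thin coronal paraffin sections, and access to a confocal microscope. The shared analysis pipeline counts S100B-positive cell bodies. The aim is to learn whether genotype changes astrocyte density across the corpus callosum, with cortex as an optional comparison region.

1. Mark fixed midline and lateral positions, and count them separately. In this kind of tissue, S100B labels nearly all GFAP-positive cells at the midline but can miss a third or more laterally, in untreated and demyelinating mice alike. Pooling would hide that difference.

2. Stain for GFAP at 1:200 in the lateral fields, even though it is harder to segment. It detects cells that the S100B pipeline never sees. Call the result GFAP-positive cells, because GFAP is not known to label every astrocyte there.

3. If you include healthy cortex, use S100B there, since protoplasmic astrocytes lack detectable GFAP. ALDH1L1 (clone N103/39, 1:1000) also serves, but is weak in healthy gray matter. Do not assume it fills the lateral gap.

4. Check every S100B count for oligodendrocytes, which it also labels. Try a broad oligodendroglial co-stain or a second astrocyte marker first. This addresses wrongly included cells and cannot recover omitted ones.

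5. Co-stain about three mice per genotype and diet for S100B, GFAP and DAPI, ideally with SOX9 or ALDH1L1. Every group is needed because a difference in coverage could pass for a genotype effect.

6. Acquire z-stacks with identical settings and score them blind, with the midline as a positive control. Divide confirmed astrocyte cell bodies lacking S100B by all confirmed astrocyte cell bodies. Depth helps because some apparent misses may be GFAP processes touching other cells' nuclei, although faint staining or a distinct subpopulation is also possible.

7. Never multiply counts by a standard correction. The gap is known for ab52642 at 1:500 on 7 µm sections from male C57BL/6 mice, and another antibody or preparation might change it.

8. Decide from the stacks. If the gap occurs only in flat scoring, repair the scoring and keep S100B. If few astrocytes are missed in every group, keep it too. If many are missed, or the share differs between groups, switch to a marker or combination with better local coverage.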